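A mouse's lung contains carbon monoxide before any drug is given. A compound that slowly releases more can be effective without measurably raising the total, probably because the large, variable natural supply masks a brief addition.

Fracture prediction has a related weakness. The Canadian FRAX calculator groups everyone who has had a fracture, and so underestimates the danger for those whose break was vertebral. In both, a figure for the whole represents one part badly.

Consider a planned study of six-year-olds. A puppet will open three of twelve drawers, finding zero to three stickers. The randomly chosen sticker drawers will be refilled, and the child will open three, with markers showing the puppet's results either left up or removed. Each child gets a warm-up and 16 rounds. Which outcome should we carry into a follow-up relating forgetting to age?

The obvious candidate, average stickers lost, pools children who may be doing different things. Whenever most contributors change little, they dilute those who change greatly. Children who keep their approach would be the background gas, and any who switch would be the overlooked patients. An age trend in switching could then be published as memory development.

In adults, hiding a demonstration can prompt a minority to repeat it exactly, failures included, despite practice and sound comprehension. The cause is unknown, and in children this is only a suspicion.

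To check, plot each child's omitted hits and repeated misses separately. Flag complete copies on rounds where the puppet missed at least once, and provisionally classify children who copy on half or more. With one demonstrated hit, remembering it and guessing the rest gives a match only once in 55 tries. If copiers appear, carry strategy forward as its own outcome beside the error counts.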